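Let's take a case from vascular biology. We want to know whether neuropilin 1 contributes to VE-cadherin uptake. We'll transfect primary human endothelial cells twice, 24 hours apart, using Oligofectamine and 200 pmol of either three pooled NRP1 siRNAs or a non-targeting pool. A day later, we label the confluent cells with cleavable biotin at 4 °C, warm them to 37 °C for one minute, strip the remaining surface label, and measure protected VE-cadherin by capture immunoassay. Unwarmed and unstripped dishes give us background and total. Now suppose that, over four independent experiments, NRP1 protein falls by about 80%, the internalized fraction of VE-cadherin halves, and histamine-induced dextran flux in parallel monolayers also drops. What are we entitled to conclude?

I first wonder whether an assay developed for accessible, rapidly cycling receptors suits a junctional protein. It needs label and stripping reagent to reach the same molecules, and tighter junctions might shelter VE-cadherin. But both reagents are small, the unwarmed dishes measure failed stripping, and the unstripped dishes account for differences in labelling. One minute gives a small signal, though it also limits recycling. Provided that signal clears background, uneven warming is unlikely to produce a consistent halving across four experiments.

Could the siRNAs be silencing something else? The dose is substantial, and a non-targeting pool doesn't reproduce their sequence-specific effects. Both readouts share that weakness. Still, pooling dilutes each sequence, and incidental repression is usually modest. It would have to halve uptake while also reducing histamine-induced leak, whereas general toxicity would tend to make monolayers leakier. That is possible, but less likely than an effect of losing 80% of a known regulator of endothelial permeability.

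I conclude that the results support NRP1 contributing to early VE-cadherin internalization and to histamine-induced permeability in these cells. Rescue with siRNA-resistant NRP1 would secure the attribution. I can't yet say that NRP1 acts directly, or that the reduced uptake causes the reduced flux.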